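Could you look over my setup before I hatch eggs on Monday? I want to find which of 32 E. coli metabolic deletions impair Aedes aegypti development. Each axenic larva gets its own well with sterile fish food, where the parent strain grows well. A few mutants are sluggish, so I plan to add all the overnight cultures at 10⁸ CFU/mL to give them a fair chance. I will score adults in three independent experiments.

Change the starting dose to about 10³ CFU/mL for all 32 strains. A heavy inoculum can make a seriously deficient mutant match its parent, probably because larvae digest nutrients the cells accumulated in rich medium. Following up only high-dose hits would never recover that mutant.

First, try the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL beside axenic controls, and adopt the lowest dose that works reliably. The evidence behind the default is narrow, so this pilot matters.

Wash the cultures, adjust them to 10⁹ CFU/mL and dilute 10,000-fold in sterile water. Use 200 µL per 20 mL final volume for 10³ CFU/mL, and plate to check. Keep food rations identical, and run 10⁸ alongside to test rescue.

Deal with your sluggish strains by counting CFU in water over time and in washed larvae, including fourth instars. Fewer adults with normal counts suggests a metabolic contribution, which you should confirm by complementation. Fewer adults with low counts calls for intermediate doses. Analyze adulthood using a binomial mixed model with experiment as a random effect.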